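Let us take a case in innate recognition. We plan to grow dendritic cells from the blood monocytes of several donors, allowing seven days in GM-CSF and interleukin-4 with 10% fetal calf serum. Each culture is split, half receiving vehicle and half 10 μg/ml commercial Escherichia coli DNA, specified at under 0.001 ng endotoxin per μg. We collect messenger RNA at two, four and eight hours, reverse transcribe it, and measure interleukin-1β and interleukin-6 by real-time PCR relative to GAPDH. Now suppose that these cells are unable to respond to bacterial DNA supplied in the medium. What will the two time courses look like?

The main way for unresponsive cells to give a positive result would be a contaminant in the DNA, since these cells have TLR4 and both transcripts are sensitive to endotoxin. Your specification, however, puts endotoxin below 0.01 ng/ml, or 10 pg/ml, in the culture. Convincing activation of monocyte-derived dendritic cells generally takes roughly 0.1 to 1 ng/ml or more. Serum supplies accessory proteins that aid recognition, but a week in GM-CSF and interleukin-4 lowers surface CD14, making the cells less sensitive than fresh monocytes. A sensitive donor might show a slight rise if the lot sat at its limit, but strong induction is unlikely.

Bacterial lipoproteins or peptidoglycan are not covered by that specification. Still, purification that removes endotoxin so thoroughly should also deplete them, and nothing here suggests an active amount remains.

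I would expect both interleukin-1β and interleukin-6 to stay near baseline at two, four and eight hours, with the DNA and vehicle curves essentially overlapping and the treated-to-vehicle ratio close to one. Any small early rise from handling should appear in both halves. This would also fit the scant TLR9 expression of these cells. A parallel well with a stimulating dose of lipopolysaccharide would confirm that the cultures could induce both transcripts.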